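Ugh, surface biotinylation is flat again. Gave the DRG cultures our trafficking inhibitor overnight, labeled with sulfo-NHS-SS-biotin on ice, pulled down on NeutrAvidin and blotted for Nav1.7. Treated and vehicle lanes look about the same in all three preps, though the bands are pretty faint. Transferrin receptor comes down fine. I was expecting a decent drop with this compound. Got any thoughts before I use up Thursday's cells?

I wouldn't repeat it unchanged. My first suspicion is that the Nav1.7 signal is too close to background to show a drop. Transferrin receptor tells you the labeling and capture work, but it's much easier to recover and blot than a scarce, roughly 250 kDa channel.

1. The band may be weak or partly nonspecific. Before Thursday, run a twofold dilution series of leftover lysate, with a Nav1.7-negative sample, to see whether you could detect a 50% loss. Pool more cells per pulldown and elute in SDS buffer with 50 to 100 mM DTT at 37°C for 30 minutes, since boiling aggregates sodium channels. Use a 3 to 8% Tris-acetate gel and an overnight cold wet transfer with no more than 10% methanol.
2. Intracellular channel may be swamping the surface pool. Most Nav1.7 is inside the cell, so a few leaky neurons matter. Wash gently, quench with 100 mM glycine before lysis, and probe the pulldown for GAPDH. A no-biotin sample will reveal channel sticking to the beads.
3. Overnight may be too short. If the compound blocks delivery, channels already on the surface must turn over before you see a loss. Try 48 hours if the cells tolerate it.
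4. The compound may be inactive under your conditions. Use fresh stock, replenish it daily, and check a known responsive cargo if you have one.

On Thursday, I'd put the cells into fewer, larger samples: vehicle, fresh compound and no biotin. Load the vehicle eluate at full and half amounts, run the inputs alongside, and compare surface to total Nav1.7. Don't normalize to transferrin receptor alone, as a trafficking inhibitor could lower both.

Save a few coverslips for patching too. Measuring the current sensitive to a selective Nav1.7 blocker, after washing out your compound, is the best fallback if the bands stay faint. If both a clean blot and the currents are flat, I'd believe the negative result at that dose and time.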